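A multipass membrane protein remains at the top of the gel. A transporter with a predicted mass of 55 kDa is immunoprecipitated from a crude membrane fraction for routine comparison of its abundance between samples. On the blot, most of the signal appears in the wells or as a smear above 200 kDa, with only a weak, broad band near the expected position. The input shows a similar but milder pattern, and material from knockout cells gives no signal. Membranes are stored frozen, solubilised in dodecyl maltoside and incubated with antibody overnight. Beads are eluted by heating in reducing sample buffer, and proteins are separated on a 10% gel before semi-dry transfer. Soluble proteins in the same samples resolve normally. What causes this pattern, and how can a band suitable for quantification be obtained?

The likeliest cause is heating in sample buffer, which makes hydrophobic transmembrane segments aggregate even in SDS. The blank knockout indicates that the smear is the transporter.

Split one immunoprecipitation and elute at room temperature for 30 minutes, 37°C for 20 minutes, or the current temperature, using 2% SDS and 50 to 100 mM fresh DTT. Treat inputs likewise. Signal moving into the monomer band confirms the cause. Already heated samples rarely recover.

If the pattern persists, consider these in order:

- Aggregation may occur overnight. Shorten binding to two hours at 4°C, clear the extract at 100,000 g for 30 minutes, and keep 0.03 to 0.05% dodecyl maltoside in the washes.
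- Disulfides may form during handling. Add 10 mM N-ethylmaleimide at solubilisation and use membranes thawed only once.
- Resistant aggregates may need 4 to 6 M urea in the sample buffer, without heating.

A broad monomer band often reflects glycosylation, which PNGase F can resolve if the boiling step is omitted. Running somewhat below 55 kDa is normal for transporters.

For quantification, confirm that little remains on the beads or in the wells, and check linearity with a dilution series. Since the input is detectable, blotting unheated membranes directly and normalising to total protein would probably be more reliable than immunoprecipitating.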